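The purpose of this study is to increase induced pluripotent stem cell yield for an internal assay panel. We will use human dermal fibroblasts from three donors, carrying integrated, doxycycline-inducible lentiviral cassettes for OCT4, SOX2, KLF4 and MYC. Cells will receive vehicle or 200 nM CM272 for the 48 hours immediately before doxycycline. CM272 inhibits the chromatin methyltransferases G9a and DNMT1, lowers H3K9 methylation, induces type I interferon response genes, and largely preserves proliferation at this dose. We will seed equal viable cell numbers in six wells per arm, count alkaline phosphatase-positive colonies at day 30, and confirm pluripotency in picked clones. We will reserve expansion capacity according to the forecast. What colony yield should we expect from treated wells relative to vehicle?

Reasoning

G9a and DNMT1 both help keep a fibroblast's pluripotency genes shut. H3K9-methylated chromatin obstructs OCT4 and SOX2 binding, so loosening it just before induction should let more cells begin reprogramming. But could the interferon response cancel that benefit? It would worry me if the factors still had to arrive by virus or RNA, since antiviral defences restrict delivery and expression. Here the cassettes are already integrated. Interferon can also slow division, yet proliferation is largely preserved, and the response should fade after withdrawal. I see little reason to forecast a loss from it.

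Will a two-day treatment wear off too soon? Fibroblasts divide roughly once or twice in that time, allowing some passive loss of DNA methylation alongside the fall in H3K9 methylation. Those marks take time to return, while doxycycline induces the factors within about a day. The factors should therefore meet more accessible chromatin. Later barriers remain, though, which makes a moderate gain more plausible than a tenfold one.

Could toxicity or a loss of cell identity erase that gain? Prolonged DNMT1 inhibition would be harmful, but exposure ends weeks before colonies are scored. Equal viable seeding removes differences in starting numbers, and continued proliferation argues against widespread damage.

What about colonies that stain without being pluripotent? Alkaline phosphatase also marks some partially reprogrammed cells, so the count may exceed the usable yield in either arm. However, a drug withdrawn a month earlier is unlikely to induce the stain directly, and picked clones are already being checked. Six wells per arm should reveal a doubling unless colonies are very scarce, although donors may differ considerably.

I expect treated wells to beat vehicle, and would reserve expansion capacity for about two to three times as many colonies. I am fairly confident of the direction and less sure of the size, which is a judgement from the mechanism. Go ahead with the experiment as planned.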